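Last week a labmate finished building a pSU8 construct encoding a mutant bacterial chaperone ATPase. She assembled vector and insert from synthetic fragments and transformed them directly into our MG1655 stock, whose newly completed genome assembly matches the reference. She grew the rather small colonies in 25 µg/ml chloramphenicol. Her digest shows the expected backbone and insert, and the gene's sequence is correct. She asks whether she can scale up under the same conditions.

Her plan is sound. The combination of a mutant ATPase and a pSU8 vector does deserve a second look, because routine chloramphenicol selection can enrich plasmids that have picked up IS10 immediately upstream of cat. Such plasmids keep a correct insert while their backbone lengthens by 1.3 kb. Where that is possible, using about 10 µg/ml from transformation onwards reduces the risk.

However, the element has to come from somewhere. XL1-Blue carries it in Tn10, and several other cloning strains can hold unlisted copies. The MG1655 reference genome has other insertion sequences but no IS10, and her stock matches that reference. Her synthetic fragments also had no opportunity to collect it from an earlier host. She therefore has no reason on this account to lower the dose or add a PCR across the cat promoter.

She should scale up at 25 µg/ml from the verified clone and freeze an early stock. Slow-growing constructs can still suffer deletions or point mutations, so the customary digest and insert sequencing should be repeated on the final batch.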